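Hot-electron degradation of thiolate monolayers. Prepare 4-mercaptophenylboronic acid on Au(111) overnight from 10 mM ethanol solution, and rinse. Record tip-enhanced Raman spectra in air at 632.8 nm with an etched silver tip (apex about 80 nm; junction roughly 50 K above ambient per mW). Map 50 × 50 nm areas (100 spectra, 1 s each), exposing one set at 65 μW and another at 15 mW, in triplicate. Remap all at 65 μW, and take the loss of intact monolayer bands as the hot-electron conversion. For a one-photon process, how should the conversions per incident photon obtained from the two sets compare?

Dividing by photon count assumes that the two sets differ only in photon delivery, but they also differ greatly in temperature. Your heating coefficient gives about 3 K above ambient at 65 μW and about 750 K at 15 mW, putting the junction near 1,050 K. Even if that extrapolation overstates the rise threefold, the monolayer would be hot enough for thiolate desorption and degradation. Heat can therefore erase the bands without any hot-electron chemistry or sulfur oxidation.

Remapping at 65 μW doesn't cancel this, because the damage is permanent. The hot silver apex may also reshape, changing its enhancement, so lost intensity could partly reflect a different tip. Checking an unexposed area afterwards would reveal that.

Depletion matters too. The doses differ about 230-fold, while conversion cannot exceed 100%. Even with pure one-photon kinetics, a 2% loss at low power would imply about 99% at high power.

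Ideally, the rate constants per photon would match, but your measured conversions per photon generally won't. Expect nearly complete, largely thermal band loss at 15 mW. Its apparent yield will be lower if the low-power loss exceeds about 0.4%, as any measurable loss would, and higher only if that loss is smaller. Neither outcome tests photon order. Instead, use roughly 65–400 μW, keeping heating within about 20 K, and adjust times to match doses at partial conversion. Compare −ln(fraction remaining) per photon, including the readout dose, and add a dark control at matching temperature.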